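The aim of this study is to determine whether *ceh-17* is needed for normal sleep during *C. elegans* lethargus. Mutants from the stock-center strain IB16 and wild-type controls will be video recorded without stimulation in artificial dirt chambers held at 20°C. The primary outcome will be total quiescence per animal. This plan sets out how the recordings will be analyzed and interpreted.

The primary comparison will use an outcrossed *ceh-17(np1)* line. Under these conditions, the genetic background of IB16 suppresses a reduction in quiescence that becomes visible after outcrossing. Comparing only the stock with wild type could therefore give a false negative. Because crossing takes several generations, the quicker steps will come first.

**Genotyping.** Mutant and control will be tested by allele-specific PCR for *fln-2(ot611)*, a nonsense allele carried by IB16. The suppressing variant has yet to be identified, so a negative test will not be accepted as evidence that a background is harmless.

**Scoring.** Frames will be acquired at 2-second intervals. An animal will be classed as quiescent when its frame-to-frame movement is under 1% of body size. Runs of quiescence lasting more than 6 seconds will be defined as sleep bouts, and all remaining periods as motion bouts.

**Bout relationship.** Every sleep bout will be paired with the motion bout immediately preceding it. We will regress sleep duration on motion duration, accounting for repeated bouts within animals, and test both each strain's slope and its difference from wild type. Wild-type sleep lengthens after longer motion, which indicates homeostasis. No such lengthening is detectable in stock or outcrossed mutants, so this analysis can identify a defect without waiting for the crosses or adding an assay.

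**Outcrossing.** Either the presence of *ot611* or a flat relationship alongside normal totals calls for backcrossing, so crosses are scheduled for IB16. We will cross repeatedly to a wild-type control confirmed to lack *ot611*, recovering *np1* homozygotes free of that allele.

**Final comparison.** Wild type, IB16 and the outcrossed line will be recorded in the same sessions. We expect the outcrossed animals to have lower totals, shorter sleep bouts and longer motion bouts than wild type.

**Decision rule.** A normal IB16 total will not count as evidence that the gene is dispensable. Our conclusion will rest on the outcrossed line's total quiescence together with the bout relationship.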